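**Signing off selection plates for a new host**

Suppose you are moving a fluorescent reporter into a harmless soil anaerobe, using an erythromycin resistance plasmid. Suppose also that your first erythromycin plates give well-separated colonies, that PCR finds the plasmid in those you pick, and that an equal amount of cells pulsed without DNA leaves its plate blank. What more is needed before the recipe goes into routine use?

Adopt these erythromycin plates as they are.

1. Record the blank control and the PCR results, because together they show that the marker selects cleanly.
2. Skip testing related antibiotics. That extra work, with closely spaced doses, can rescue a gene when the first drug fails to distinguish marked from unmarked cells. Your first drug already distinguishes them.
3. Write down the dose, medium, strain and promoter, since changing any of them can shift selection.
4. Keep a no-DNA plate in each run to catch a bad batch, and proceed with isolating reporter clones.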